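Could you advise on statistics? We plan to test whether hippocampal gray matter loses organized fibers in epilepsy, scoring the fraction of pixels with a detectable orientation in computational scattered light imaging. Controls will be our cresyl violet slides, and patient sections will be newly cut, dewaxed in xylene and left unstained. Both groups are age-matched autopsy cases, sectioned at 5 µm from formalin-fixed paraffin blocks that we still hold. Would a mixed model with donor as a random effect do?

Age is the confounder most reviewers would raise, and your matching takes care of it.

What the model can't handle is that the groups reach the camera in different physical states. A scattering image records refractive index contrast, which processing can alter without removing a single fiber. When processing follows group membership, a difference in visibility passes for a difference in anatomy.

Your patient sections would be at the least favorable stage. After xylene, unstained gray matter gives orientations that are lost in noise, whereas staining, as in your controls, restores some. The patients would score lower even if their tissue were normal, and you would report the very fiber loss you set out to find. Good white matter maps in both groups would be no defense, because white matter stays measurable after dewaxing.

Recut both groups and scan them while they are still in paraffin. That stage gives strong scattering and orientations in gray as well as white matter, probably because wax increases the contrast around fibers. Cut at 5 µm, dry below the melting point of the wax, and keep the slides away from solvents. Choose the exposure on a waxed section, since your cresyl violet setting may saturate, and hold it across angles. Support for the gray matter benefit is mostly qualitative, so check that the controls show clear peak pairs and matching directions in neighboring sections. Then fit your mixed model to the paraffin scans alone, and stain afterward to draw the subfield boundaries.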